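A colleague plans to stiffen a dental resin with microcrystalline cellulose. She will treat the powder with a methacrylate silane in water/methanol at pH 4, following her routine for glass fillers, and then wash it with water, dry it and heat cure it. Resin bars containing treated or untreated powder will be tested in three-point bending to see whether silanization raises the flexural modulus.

The bending test is appropriate, but she should first establish that her filler keeps its silane. Otherwise, equal stiffness could mean either that the coating does not help or that there is no coating.

The concern comes from washing before curing. With a long-chain quaternary ammonium silane on at least one sort of cellulose nanofibril, that order leaves almost nothing behind at pH 4, while pH 8 gives silane that resists washing. Her reagent and cellulose both differ, and whether pH 8 helps them is an open question.

She should prepare two small batches, one at pH 4 and one at pH 8, premixing each silane solution for 2 h and stirring with cellulose for 24 h. After her normal workup, she should wash both with water and ethanol and compare their infrared spectra with untreated powder. The methacrylate carbonyl band near 1720 cm⁻¹ is the marker to use. Positive charge is not her goal, so zeta potential is unnecessary.

If the pH 4 powder keeps the band, she should continue with her routine. If it does not, she should move to pH 8 and mold the bars once that powder passes.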